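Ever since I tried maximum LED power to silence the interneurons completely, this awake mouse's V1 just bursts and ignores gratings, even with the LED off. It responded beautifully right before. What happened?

You most likely pushed V1 into a lasting bursty state, possibly with a focal seizure. Removing that much inhibition lets recurrent excitation run away, and the cortex can keep producing epileptiform bursts after the light ends, swamping or suppressing visual responses.

Stop the light and gratings, and watch the mouse. Twitching, jerks or unresponsiveness mean ending the session and calling the vet, urgently if convulsions repeat or last more than a couple of minutes. If it looks well, a few minutes of spontaneous recording should separate the possibilities:

1. Persistent epileptiform activity is much the best fit. Look for large, sharp LFP deflections with synchronous firing across channels and silence between them. It may settle over tens of minutes, but it may not reverse, so I'd end today's experiment and monitor the mouse in its cage.

2. The interneurons may not have recovered, which would sustain the bursting. Prolonged pumping of chloride or protons disturbs ion gradients, and this should ease within minutes. Check whether your previously suppressed units have resumed firing between bursts.

3. Heat damage is possible if you delivered tens of milliwatts for many seconds. Suspect it if units near the fiber have vanished and responses are still absent tomorrow. That calls for histology and a different site or animal.

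Give the mouse a day or two, then test gratings without any light. If spontaneous activity and tuning match your earlier recordings, you can continue, with the episode noted, but confirm any null result in an unexposed mouse. If bursting persists, consult the vet and retire it from the experiment. Keep the data from before the maximum-power trial and exclude everything afterward from today, since LED-off trials share the altered state.

Next time, aim for partial suppression. Measure the output, start dim in each mouse, and use pulses of 0.5 to 1 second, at least 5 to 10 seconds apart. Increase in small steps without gratings, stop at the first clear rise in spontaneous firing (roughly 25 to 100% is a starting guide), and set the driver's current limit there. Watch the LFP and back off at any sharp wave.

Tolerance for bright light varies between labs, and brightness does not equal silencing strength, so there's no established safe power. Check yours by comparing LED-off firing, bursting and grating responses before calibration, afterward and at the session's end.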